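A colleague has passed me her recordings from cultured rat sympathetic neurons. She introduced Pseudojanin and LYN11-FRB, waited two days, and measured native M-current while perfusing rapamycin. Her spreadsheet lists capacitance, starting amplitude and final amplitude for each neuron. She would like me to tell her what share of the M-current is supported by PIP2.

Her starting amplitudes may already be reduced. The phosphatase works even unrecruited, enough to nearly wipe out a current as sensitive as KCNQ1/KCNE1. Results with KCNQ channels vary across labs, so these neurons need their own check. I'll request sister cultures expressing the dead enzyme and anchor, with fluorescent neurons included however little current they carry. Using pre-drug pA/pF, I'll divide the active group's mean by the dead group's and subtract from one. If that is near zero, her within-neuron ratios stand. If not, I'll report this loss and say her ratios concern only what survived.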